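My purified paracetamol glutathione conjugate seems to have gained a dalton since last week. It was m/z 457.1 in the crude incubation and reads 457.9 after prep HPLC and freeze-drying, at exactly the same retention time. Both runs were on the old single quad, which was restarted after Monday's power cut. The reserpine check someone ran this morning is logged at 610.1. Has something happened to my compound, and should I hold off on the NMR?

Your compound is almost certainly fine, and the mass calibration has shifted. Protonated reserpine should read 609.3, so 610.1 is 0.8 too high, exactly the offset you're seeing. Subtract that and you're back at 457.1, as expected for the protonated conjugate. The unchanged retention time supports this, and the restart after the power cut is the likely cause.

Go ahead with the NMR. Keep a few micrograms back for another injection, and store the rest cold and dry until you make up the tube.

Ask whoever looks after the quad to check that the vacuum and temperatures have settled, then recalibrate it with the usual tuning mix. Confirm that reserpine reads 609.3, within about 0.2, and rerun your sample so that you have a correct spectrum for your records. Only if reserpine comes back right and yours stays high would I look for a chemical change.

Let the other users know too, since masses recorded since Monday may be off, and any selected ion monitoring runs may have lost signal and need repeating.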